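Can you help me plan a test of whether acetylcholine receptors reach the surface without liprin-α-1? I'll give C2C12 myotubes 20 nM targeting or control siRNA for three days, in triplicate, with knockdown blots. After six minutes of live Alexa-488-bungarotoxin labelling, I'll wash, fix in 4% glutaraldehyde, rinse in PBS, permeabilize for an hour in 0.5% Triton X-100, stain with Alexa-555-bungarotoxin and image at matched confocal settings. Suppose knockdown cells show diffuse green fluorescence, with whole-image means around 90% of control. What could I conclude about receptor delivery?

Diffuse green at 90% of control would suggest that receptors reach the surface but fail to cluster. However, 4% glutaraldehyde produces strong, diffuse autofluorescence in both your channels, and PBS and Triton won't remove it. Because clusters occupy little of an image, that shared background could dominate the mean, giving 90% even if surface receptors had vanished.

Image the green label live, or fix in 2–4% paraformaldehyde. Measure within myotube outlines, and subtract the signal from identically processed cells preblocked with unlabelled bungarotoxin. Preserved specific signal would then support delivery without liprin-α-1. As planned, the result cannot distinguish normal delivery from failed delivery.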